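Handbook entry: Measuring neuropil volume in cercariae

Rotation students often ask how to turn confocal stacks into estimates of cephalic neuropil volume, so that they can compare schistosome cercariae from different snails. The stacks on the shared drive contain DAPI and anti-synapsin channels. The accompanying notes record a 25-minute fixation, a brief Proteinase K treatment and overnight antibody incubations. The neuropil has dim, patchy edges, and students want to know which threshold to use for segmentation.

The Proteinase K in those notes matters more than any threshold. It weakens synapsin labeling, probably by destroying the epitope, so apparent volume may reflect digestion. Software cannot recover an unlabeled boundary, so prepare new specimens.

1. Fix for 2 hours in 4% formaldehyde, as this is the fixation known to work with the detergent treatment.
2. Rinse, then give 20 minutes in 1% SDS in PBS with no enzyme. This admits antibody without proteolysis. Work at room temperature, because cold SDS precipitates.
3. Rinse, block and apply the monoclonal against Drosophila synapsin, followed by a fluorescent secondary. Other synapsin antibodies need their own validation.
4. Confirm that the neuropil is ringed by nuclei and that head and tail cords are visible. Bright flame cells in a tubulin co-stain are no assurance, because they withstand digestion that often erases nerve labeling.
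5. Image and segment all groups with identical settings, excluding the old stacks. The loss from protease has not been quantified, so there is no correction factor.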